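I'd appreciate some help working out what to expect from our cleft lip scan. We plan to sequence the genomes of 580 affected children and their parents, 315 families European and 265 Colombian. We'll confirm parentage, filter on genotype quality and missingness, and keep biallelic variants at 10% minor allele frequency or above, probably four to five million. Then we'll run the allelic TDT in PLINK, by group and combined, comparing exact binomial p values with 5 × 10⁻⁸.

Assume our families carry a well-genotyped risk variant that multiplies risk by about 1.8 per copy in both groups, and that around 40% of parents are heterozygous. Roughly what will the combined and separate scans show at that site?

I'll work from the heterozygous parents, since only they are informative. At a relative risk of 1.8 per copy, each transmits the risk allele with probability 1.8/2.8, or about 64%. There should be about 464 such parents, 252 European and 212 Colombian.

Could counting alleles give a different answer from comparing each child with the other genotypes the parents could have produced? That could matter under strongly recessive or dominant inheritance. Here risk multiplies per copy, so the parental transmissions are independent, and the allelic TDT is the score test for the corresponding genotype model. The choice makes essentially no difference. Nor does pooling ancestries bias the test, because each comparison is within a parent.

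For the combined scan, I expect roughly 298 transmissions against 166, giving p near 10⁻⁹ and about a 75% chance of passing 5 × 10⁻⁸. The Europeans should give roughly 162 against 90, with p near 7 × 10⁻⁶, and the Colombians 136 against 76, with p near 5 × 10⁻⁵. Their separate chances of passing are only about 15% and 8%. These p values could easily shift a hundredfold, but the likeliest outcome is a significant combined peak, with suggestive signals of similar effect size in both groups.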